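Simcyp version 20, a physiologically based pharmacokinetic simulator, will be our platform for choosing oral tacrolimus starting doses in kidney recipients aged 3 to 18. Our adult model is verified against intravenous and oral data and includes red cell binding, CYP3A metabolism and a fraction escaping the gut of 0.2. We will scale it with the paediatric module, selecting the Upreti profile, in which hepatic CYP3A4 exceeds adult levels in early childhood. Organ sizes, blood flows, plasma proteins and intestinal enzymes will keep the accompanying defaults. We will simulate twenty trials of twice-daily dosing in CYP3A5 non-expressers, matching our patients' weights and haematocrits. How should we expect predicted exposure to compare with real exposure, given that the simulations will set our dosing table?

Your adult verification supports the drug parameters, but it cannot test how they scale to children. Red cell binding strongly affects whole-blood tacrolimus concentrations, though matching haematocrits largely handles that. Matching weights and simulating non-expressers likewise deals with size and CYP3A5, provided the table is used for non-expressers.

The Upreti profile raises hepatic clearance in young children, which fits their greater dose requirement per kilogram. But what accompanies it in the intestine? An escape fraction of 0.2 means that gut metabolism outpaces escape four to one. If real children had twice the modelled activity, escape would be 0.11 and predicted exposure 1.8 times the truth. Too much modelled activity would reverse the error, and twenty trials would share either bias.

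The direction cannot be worked out from your description. It has been found experimentally that in version 20 Upreti comes with no intestinal ontogeny, and that this pairing tends to overpredict oral tacrolimus exposure, by roughly twofold and most in younger children. The evidence is thin and laboratories only partly agree, so it needs checking in your population.

Treat overprediction, and hence underdosing, as the main risk, although I am only moderately confident of it. Before fixing the table, hold the liver constant and explicitly enter flat, maturing and Upreti gut curves in turn. Choose among them using measured exposure from paediatric non-expressers by age band. Check troughs separately, because Upreti in both organs can underpredict them.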